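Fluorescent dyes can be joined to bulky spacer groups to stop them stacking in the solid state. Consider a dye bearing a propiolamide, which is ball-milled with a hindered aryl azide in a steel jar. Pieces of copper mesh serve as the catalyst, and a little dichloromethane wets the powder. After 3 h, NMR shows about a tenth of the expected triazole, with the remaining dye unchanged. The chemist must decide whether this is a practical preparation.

A short run on mesh alone can understate the attainable yield severalfold. Repeat it with 1.0 equivalent of sodium ascorbate, milling at 30 Hz for 6–8 h. Although a reductant seems pointless beside metallic copper, it can roughly triple the early yield, and the longer milling may double that again. Ascorbate may release active Cu(I) from surface oxides and keep it reduced. That explanation is unproven and few substrates have been examined, so include an ascorbate-free control. Measure both by NMR against an internal standard at 3, 6 and 8 h, continuing while conversion rises.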